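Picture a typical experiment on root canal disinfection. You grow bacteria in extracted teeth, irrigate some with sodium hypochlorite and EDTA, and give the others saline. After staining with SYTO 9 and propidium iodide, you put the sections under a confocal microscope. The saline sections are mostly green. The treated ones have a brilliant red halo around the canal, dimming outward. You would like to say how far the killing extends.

Notice that the halo lies exactly where hypochlorite has attacked the dentin. You might see it in a tooth that never held a bacterium. Hypochlorite breaks down collagen, EDTA adds to the erosion, and the porous tissue probably traps dye. Divide red by total fluorescence and you count that tissue as dead cells.

Will saline controls rescue you? No, because their dentin escaped the damage. Will thiosulfate? It neutralizes hypochlorite, but it cannot rebuild collagen.

So first, keep hypochlorite out of specimen preparation altogether. Second, take uninfected teeth through your entire treatment and image the same depths and root levels with the same settings. The reports of this effect come from one group, so see for yourself.

Third, zoom in. Reject the haze between tubules near the canal and the rings around them farther out. Count only bacteria within tubules, and confirm that this rule finds almost nothing dead in your uninfected teeth. Then outline the killed area, subtract the lumen, and report green survivors alongside it. If you cannot tell cells from matrix, call the fluorescence confounded and turn to culture.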